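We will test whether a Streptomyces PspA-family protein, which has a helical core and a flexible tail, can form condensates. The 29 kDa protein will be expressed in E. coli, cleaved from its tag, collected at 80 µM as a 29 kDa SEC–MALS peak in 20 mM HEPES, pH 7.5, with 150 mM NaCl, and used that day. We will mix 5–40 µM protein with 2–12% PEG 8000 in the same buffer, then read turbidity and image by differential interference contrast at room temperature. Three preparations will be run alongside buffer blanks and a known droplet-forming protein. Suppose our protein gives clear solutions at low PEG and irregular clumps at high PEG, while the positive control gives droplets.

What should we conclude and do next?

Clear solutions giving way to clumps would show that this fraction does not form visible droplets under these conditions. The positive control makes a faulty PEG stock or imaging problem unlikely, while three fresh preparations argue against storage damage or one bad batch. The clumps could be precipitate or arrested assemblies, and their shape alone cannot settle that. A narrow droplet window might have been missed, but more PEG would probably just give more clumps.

Could the protein have entered the assay in a form that hides its behavior? PspA-family proteins often assemble into rings and rods, which a crowder might simply clump together. Here the measurement settles that worry. SEC–MALS gives 29 kDa for a 29 kDa chain in the assay buffer, and the fraction is collected at twice the highest assay concentration and used that day. Dilution should only favor the monomer, so preformed assemblies are not a plausible explanation, and nothing observed calls for different starting material.

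The conclusion should be that the protein forms irregular aggregates rather than droplets at 5–40 µM in this buffer with PEG 8000. That leaves its behavior in cells open, where membranes or partners could matter. Report the result in those terms. Next, take the same monomeric preparation through an ordinary screen of salt and pH, with finer PEG steps between the clear and clumped samples in case a narrow window was missed. Keep classifying samples by microscopy, since clumps and droplets both raise turbidity.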